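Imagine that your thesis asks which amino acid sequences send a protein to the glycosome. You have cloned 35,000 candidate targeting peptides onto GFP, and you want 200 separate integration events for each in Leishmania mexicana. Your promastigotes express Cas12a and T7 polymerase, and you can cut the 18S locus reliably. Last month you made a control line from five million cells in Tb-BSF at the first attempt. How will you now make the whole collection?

Most of you would repeat what worked. But that control required just one successful cell, and now you require seven million. At roughly 3,000 per attempt, you face over two thousand transfections.

Remember that two gains multiply. Cas12a cutting buys about 25-fold. Replacing homemade buffer with the Lonza Basic Parasite Nucleofector kit buys about 20-fold more, bringing you near 1%. Fill each cuvette with 10⁸ cells and it yields a million transfectants, so seven cuvettes do the job.

Take the kit's reagent, cuvette and volume as a package. Washed cells go into 100 µL of reagent, followed by 20 µL of heat-sterilized DNA, comprising 10 µg of linearized donor and 10 µg of crRNA template. Give one X-001 pulse on a Nucleofector 2b, recover in 20–50 mL, and select six hours later, retaining Cas12a selection.

The evidence here is narrow, so count your own transfectants by limiting dilution before they multiply, in a pilot and in the pool. Take −ln of the empty-well fraction and divide by cells seeded per well. Afterwards, keep every passage above seven million transfectants and verify representation by sequencing.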